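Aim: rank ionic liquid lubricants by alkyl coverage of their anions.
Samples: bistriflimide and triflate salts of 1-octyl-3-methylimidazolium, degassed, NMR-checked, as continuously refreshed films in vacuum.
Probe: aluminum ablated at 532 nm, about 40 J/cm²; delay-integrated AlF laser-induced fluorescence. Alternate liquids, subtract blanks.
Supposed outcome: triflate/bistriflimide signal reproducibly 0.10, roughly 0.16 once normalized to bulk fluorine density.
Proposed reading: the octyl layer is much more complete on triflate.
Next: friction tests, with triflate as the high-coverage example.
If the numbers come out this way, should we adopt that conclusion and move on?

Normalizing to bulk fluorine density leaves a roughly sixfold deficit for triflate. Assigning that deficit to octyl coverage requires that an equally exposed fluorine give about the same AlF signal in either liquid.

Several other differences are reasonably controlled. Alternation addresses drift in the ablation and probe lasers, and blanks remove background AlF. Continuous refreshing limits accumulated damage and metal deposits, and together with degassing and NMR it makes contamination an unlikely explanation. Integrating over delay reduces sensitivity to different arrival times.

The reacting anion, however, changes along with the supposed coverage. Both anions carry trifluoromethyl groups, but triflate has one oxygen per fluorine and a concentrated sulfonate charge, whereas bistriflimide has two oxygens per three fluorines and a more delocalized charge. Aluminum bonds strongly to oxygen as well as fluorine, so competing capture and fragmentation could give quite different AlF yields at identical exposure. Dividing by fluorine density does not correct for that.

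The source adds to the ambiguity. Ablation at 40 J/cm² is likely to produce fast atoms and ions capable of penetrating an octyl layer and breaking up anions beneath it. The signal may therefore reflect subsurface chemistry as much as surface accessibility. Triflate could really be better covered, but a reproducible ratio would arise under either explanation. Friction tests would not separate them, because the anions also change viscosity and reactions at the sliding contact.

The coverage conclusion should not be adopted on these numbers alone. First run the same comparison with the two 1-ethyl-3-methylimidazolium salts, which are liquid at room temperature and have chains too short to form a substantial overlayer. If their normalized ratio is also near 0.16, attribute the contrast mainly to anion chemistry and drop this ranking. If it is much closer to one, the extra suppression with octyl supports stronger shielding on triflate, which can then go into the friction tests as the provisional high-coverage example.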